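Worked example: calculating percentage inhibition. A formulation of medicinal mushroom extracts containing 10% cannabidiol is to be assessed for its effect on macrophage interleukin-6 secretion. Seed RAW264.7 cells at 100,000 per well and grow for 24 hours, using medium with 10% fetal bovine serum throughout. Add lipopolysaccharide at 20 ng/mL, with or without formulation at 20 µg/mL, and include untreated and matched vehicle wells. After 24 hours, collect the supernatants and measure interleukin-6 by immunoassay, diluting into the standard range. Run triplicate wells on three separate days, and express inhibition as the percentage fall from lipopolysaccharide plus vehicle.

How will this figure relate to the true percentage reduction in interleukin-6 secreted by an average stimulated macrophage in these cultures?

Your interleukin-6 starts with the cells, and the amount in a well is their number multiplied by their average output. The wells are alike until treatment, so the main question is whether the formulation kills cells or slows their growth during the final day. At 20 µg/mL, it supplies 2 µg/mL cannabidiol, about 6.4 µM, and at most 18 µg/mL of mushroom material. Cannabidiol can harm macrophages, but generally at higher concentrations or with little serum. In 10% serum much of it is protein-bound, and the mushroom dose is modest. Mimicking 50% inhibition would require about half the secreting cells to be missing over the production period, which is unlikely here. As a rough illustration, even a 10% deficit would only turn a true 50% into a measured 55%.

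Next, the cytokine leaves the cell. Anything retained inside is rightly excluded, since you are asking about secretion. Once outside, a little may be taken up, degraded or lost to plastic, but interleukin-6 is fairly stable in serum-containing medium, and similar proportional losses cancel in the ratio.

Finally, the supernatant enters the immunoassay. Extract components could interfere with detection, but they start at low concentration and are diluted further as you bring the samples into range, which also avoids saturation. The matched vehicle accounts for solvent effects, and unstimulated secretion is normally too small to shift the percentage appreciably.

Your figure should therefore be a good approximation of the true percentage reduction in interleukin-6 secreted per average stimulated macrophage over those 24 hours. A viable cell count at harvest would document that, but there is no particular reason to expect cell loss to distort the result materially at this dose in this medium.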